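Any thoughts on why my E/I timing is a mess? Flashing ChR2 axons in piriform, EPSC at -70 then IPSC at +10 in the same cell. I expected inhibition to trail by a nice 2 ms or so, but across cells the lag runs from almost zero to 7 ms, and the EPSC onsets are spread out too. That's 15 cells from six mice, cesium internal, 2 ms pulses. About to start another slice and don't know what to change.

Most likely you're recruiting different circuits in different cells. Piriform's recurrent network fires readily, so a flash can mix direct and recurrent excitation with early feedforward and later feedback inhibition. A 2 ms lag is only expected for a direct EPSC followed by feedforward inhibition.

For the next slice, I'd do this:

1. Shorten the pulse to 0.5 to 1 ms, use a small spot at a fixed position over the labelled axons, and wait 15 to 20 seconds between flashes.
2. Run a quick intensity series and work at the lowest level giving a reliable, smooth EPSC plus an IPSC. Late bumps indicate recurrent recruitment, while onsets that advance with brighter light indicate marginal drive.
3. Stick to one cell class and depth, since semilunar and pyramidal cells get different mixtures of input.
4. Collect ten sweeps per potential, correct for the junction potential and keep series resistance under about 20 MΩ. Leftover inward current can distort IPSC onset.
5. Finish a short-lag cell with 10 µM NBQX and 50 µM D-APV. A surviving IPSC means you're directly stimulating GABAergic axons.

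Afterwards, plot EPSC and IPSC latencies separately for your 15 cells, by mouse. Clustering by animal points to expression or injection placement. Late, jittery EPSCs are probably polysynaptic and can also produce near-zero lags, so check those inputs with TTX plus 4-AP.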